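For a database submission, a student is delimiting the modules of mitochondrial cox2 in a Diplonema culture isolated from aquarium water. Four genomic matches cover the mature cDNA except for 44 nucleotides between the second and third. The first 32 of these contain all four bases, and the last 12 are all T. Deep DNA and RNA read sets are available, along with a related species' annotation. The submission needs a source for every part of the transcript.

**Where should the student look first, and why?**

He should look in the DNA directly beyond the two adjacent matches. Diplonemid module ends can carry so many A-to-I and C-to-U edits that ordinary alignment breaks off early. The remainder then resembles a missing mini-module although its source is already in the assembly. This error is documented in only one species, so he must test the explanation here.

**How can he account for all 44 nucleotides?**

1. He extracts roughly 60 genomic bases after match two and 60 before match three, both in the transcript's direction.
2. He converts G to A and T to C in the DNA and cDNA, and prolongs both alignments without gaps. This is the decisive test, and both sides may supply bases.
3. He undoes the conversion and confirms that mismatches pair only genomic A with cDNA G, or genomic C with cDNA T.
4. He weighs each extension by its length L. Assuming equal base frequencies, an accidental recoded fit has probability 0.5^L, so 32 bases would be persuasive and four would not.
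5. He considers any remaining Ts as appended uridines. Twelve is well within the known range of up to about 50.

A fit means that cox2 keeps four modules, with revised boundaries. Substitutions and appended uridines get separate entries, and any T that could be either templated or appended gets a flag. Without a fit, he repeats the tolerant search across all contigs and raw DNA reads, and labels whatever remains as unassigned.

**What should he check before submitting an extension?**

DNA reads should rule out genomic variants, and RNA should map across the region with an editing-tolerant aligner. He should seek precursor reads that tie the stretch to its module and the unprocessed flank, and expect editing generally to bring the protein closer to its homologues. Primer extension after glyoxal treatment and RNase T1 cleavage can verify inosines. The relative is only a guide, because breakpoints and cluster positions are often shared while individual sites seldom are.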